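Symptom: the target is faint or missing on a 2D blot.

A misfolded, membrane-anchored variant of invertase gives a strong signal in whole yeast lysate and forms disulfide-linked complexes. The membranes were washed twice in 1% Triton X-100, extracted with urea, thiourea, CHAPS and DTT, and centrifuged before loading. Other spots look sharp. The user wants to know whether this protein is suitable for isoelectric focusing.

Calling the protein inherently insoluble would overlook the washes. Triton can enlarge membrane-anchored aggregates so that they resist focusing buffer and end up in the discarded pellet.

Start again with fresh membranes, and omit detergent from every wash. Extract directly in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for one hour at room temperature. Evidence for this effect is limited, so confirm recovery by blotting equal proportions of the clarified extract and its pellet. Use the old material for reducing SDS-PAGE.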